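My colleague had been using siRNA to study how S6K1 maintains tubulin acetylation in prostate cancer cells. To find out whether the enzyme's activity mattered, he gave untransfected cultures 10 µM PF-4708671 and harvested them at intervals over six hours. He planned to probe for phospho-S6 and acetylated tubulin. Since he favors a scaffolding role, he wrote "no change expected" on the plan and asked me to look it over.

These lysates come from cells in which two things happened together. PF-4708671 blocked catalysis, and it also drove up phosphorylation of S6K1 at Thr389, a state reported to favor the nucleus. Stress, by contrast, lowers both activity and Thr389 phosphorylation. If the dephosphorylated, cytoplasmic form supports acetylation, the drug removes his scaffold while leaving the protein in the cell.

I advised him to expect a decline over time, in the same direction as knockdown. He should pair each harvest with vehicle, add a three-hour dose series and a starved culture, and extend his panel to phospho-Thr389, total S6K1, total S6 and total α-tubulin. Each acetylated-to-total tubulin ratio should be divided by its vehicle ratio. Falling phospho-S6 confirms inhibition even as phospho-Thr389 climbs.

A decline would not refute scaffolding, because an altered scaffold, lost catalysis and an off-target action could each produce it. The drug evidence comes from one cell line, and the mechanism is unproven. He should also treat S6K1-deficient cells and compare rescue by kinase-dead, non-phosphorylatable and phosphomimetic variants.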